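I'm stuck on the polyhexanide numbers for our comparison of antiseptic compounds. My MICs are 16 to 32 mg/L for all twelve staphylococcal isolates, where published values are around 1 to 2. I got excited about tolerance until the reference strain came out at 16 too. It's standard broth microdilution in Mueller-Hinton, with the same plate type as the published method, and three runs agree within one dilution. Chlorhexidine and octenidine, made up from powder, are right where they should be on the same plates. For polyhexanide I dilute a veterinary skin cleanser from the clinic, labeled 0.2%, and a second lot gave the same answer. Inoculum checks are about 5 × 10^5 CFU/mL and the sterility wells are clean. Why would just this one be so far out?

The cleanser is the likeliest cause, since your reference strain shifted too and both powders behave. Consider these in order:

1. Other ingredients may bind polyhexanide, especially anionic surfactants or thickeners, and every lot would do the same. Switch to plain polyhexanide, as powder or certified 20% solution.
2. The label may mean 0.2% of a 20% concentrate, inflating your MICs fivefold. Ask the manufacturer for the active content.
3. A tenfold conversion slip would also fit, so check that you used 2,000 mg/L for 0.2%.

Run plain polyhexanide beside the cleanser against the reference strain, making stocks in polypropylene because it sticks to glass. If it gives 1 to 2 mg/L, retest all twelve isolates with it and drop the cleanser results. If both stay high, try another Mueller-Hinton brand.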